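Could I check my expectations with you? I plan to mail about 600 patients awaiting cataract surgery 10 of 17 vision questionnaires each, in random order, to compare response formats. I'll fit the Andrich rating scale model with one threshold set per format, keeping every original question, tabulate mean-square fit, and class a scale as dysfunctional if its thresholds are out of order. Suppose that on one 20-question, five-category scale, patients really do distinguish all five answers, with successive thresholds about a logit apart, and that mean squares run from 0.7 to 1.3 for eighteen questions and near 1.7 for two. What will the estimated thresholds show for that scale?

I first consider what the mailing does to the answers. Each questionnaire goes to about 350 patients, so even a 50% return gives roughly 3,500 responses on this scale, ample for four thresholds. Ten questionnaires could tire people with cataracts, but random order spreads that burden, and the premise is that they do distinguish the categories.

Keeping the two questions with mean squares near 1.7 adds noise to the shared thresholds. Could that reverse a pair? They supply only a tenth of the responses and lift the average mean square to roughly 1.07 if the rest average one. That might compress the spacing slightly, but reversal requires erasing a whole logit.

Sharing one threshold set could hide quirks in individual questions, but it won't create disorder when the underlying steps are this well separated. Likewise, patients clustering towards one end would mainly make the far threshold less precise.

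I expect four ordered thresholds, roughly −1.5, −0.5, +0.5 and +1.5 logits after centring, perhaps slightly compressed. The scale will be classed as functional, with the two noisy questions showing up separately in the fit table.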